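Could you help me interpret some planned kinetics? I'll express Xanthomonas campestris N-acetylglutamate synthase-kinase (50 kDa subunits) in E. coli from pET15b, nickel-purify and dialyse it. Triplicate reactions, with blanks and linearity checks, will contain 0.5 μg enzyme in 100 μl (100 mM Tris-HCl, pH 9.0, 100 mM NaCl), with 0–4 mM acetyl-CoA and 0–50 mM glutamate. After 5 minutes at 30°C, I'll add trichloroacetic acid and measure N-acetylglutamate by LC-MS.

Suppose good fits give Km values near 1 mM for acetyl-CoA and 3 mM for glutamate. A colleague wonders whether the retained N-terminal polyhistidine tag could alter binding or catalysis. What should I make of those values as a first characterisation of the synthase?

If these constants later proved wrong despite clean blanks, linear rates and good fits, the cause would have to be something shared by every reaction. The tag fits that description, because a uniformly altered enzyme can still give excellent kinetics. However, pET15b adds only about twenty mostly flexible residues to the N-terminus, ahead of the kinase domain, whereas acetyl-CoA and glutamate react in the C-terminal acetyltransferase domain. An indirect effect through subunit packing or arginine regulation is possible, but it would need to shift Km severalfold to change a first description of an enzyme with low-millimolar constants. Nothing here suggests an effect that large.

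The other shared feature I would consider is pH 9, where acetyl-CoA can hydrolyse or acetylate amines such as Tris. A blank read only for N-acetylglutamate would reveal chemical acetylation of glutamate but miss those other losses. They would have to remove a substantial fraction of the substrate to matter, and over five minutes at 30°C I would roughly expect a few percent at most, provided acetyl-CoA is added shortly before the reaction. Enzymatic depletion is something your linearity checks can see, and at 0.1 μM subunits the enzyme is far too dilute to sequester either substrate.

I would accept about 1 mM for acetyl-CoA and 3 mM for glutamate as a sound first characterisation. Report them as apparent Km values for the His-tagged enzyme at pH 9.0 and 30°C, giving the fixed cosubstrate concentration for each. Glutamate at 50 mM is about 94% saturating and acetyl-CoA at 4 mM about 80%, so take Vmax from the fit and allow for that incomplete saturation. You can tell your colleague that thrombin cleavage would be a reasonable comparison for later work on regulation or assembly, but it isn't needed to support these values.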